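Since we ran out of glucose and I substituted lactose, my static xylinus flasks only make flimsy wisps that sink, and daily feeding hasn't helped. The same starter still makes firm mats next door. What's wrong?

The lactose is almost certainly the problem. Most xylinus strains use it poorly, so yours are short of usable carbon. Daily feeding also disturbs the surface and sinks what little film forms.

Borrow some glucose and restart at 20 g/L, or use mannitol, fructose or glycerol at the same concentration. Table sugar also works for many strains, though often more slowly. Add 5 to 10% of next door's active culture and leave it still and unfed at 28 to 30 °C for 7 to 10 days. Expect a skin in about three days.

If lactose is all you have, treat it with lactase before sterilising to release glucose. Should a glucose flask also fail, incubate one next door to distinguish your medium from your incubator.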